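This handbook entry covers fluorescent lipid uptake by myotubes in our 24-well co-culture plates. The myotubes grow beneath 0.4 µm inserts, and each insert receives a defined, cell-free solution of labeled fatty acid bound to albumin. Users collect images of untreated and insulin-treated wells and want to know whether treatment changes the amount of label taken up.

1. Use the inserts as usual. Their pores can hide transfer when donor cells release lipid in large vesicles or droplets, but the carrier here is albumin, which passes easily.
2. Match the insert type, probe concentration, albumin concentration, and exposure time across wells, because each affects delivery.
3. Wash and image all wells with identical settings, so that intensities are comparable.
4. Subtract the signal of probe-free myotubes to remove autofluorescence, then compare treated and untreated wells across independent cultures.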